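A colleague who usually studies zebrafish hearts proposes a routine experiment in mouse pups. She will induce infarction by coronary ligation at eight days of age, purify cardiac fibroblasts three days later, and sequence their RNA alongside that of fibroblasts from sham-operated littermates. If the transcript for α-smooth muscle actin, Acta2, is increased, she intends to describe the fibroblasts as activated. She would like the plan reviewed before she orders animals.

A hurried review might reject Acta2 on the strength of experience with fish, and would throw away a valid readout. The marker does fail in adult zebrafish after part of the ventricle is removed, where fibroblasts respond without detectably inducing it. It is also less informative in one-day-old mice, whose fibroblasts already express it and raise it only weakly.

Her pups, however, will be eight days old at surgery. In mice of that age, as in adults, Acta2 RNA marks activated fibroblasts three days after infarction. She is measuring that very transcript at that time, in purified fibroblasts, so her interpretation is sound.

She should process infarcted and sham samples together, treat each pup or independent pool as a replicate, and run her normal differential expression analysis, accounting for library size and litter. She should then give the Acta2 fold change and its adjusted p-value. The plan is approved as written, and a clear increase should be reported as fibroblast activation.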